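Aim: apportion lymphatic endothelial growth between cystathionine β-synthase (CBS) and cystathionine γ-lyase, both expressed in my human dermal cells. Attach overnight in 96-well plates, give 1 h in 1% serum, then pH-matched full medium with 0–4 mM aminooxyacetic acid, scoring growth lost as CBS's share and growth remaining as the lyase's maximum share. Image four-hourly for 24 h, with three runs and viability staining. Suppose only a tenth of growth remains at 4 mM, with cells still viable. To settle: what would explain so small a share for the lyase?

The lyase's share looks small because aminooxyacetic acid inhibits the lyase too. It attacks the pyridoxal phosphate cofactor that both enzymes use, so 4 mM should largely block both. The remaining tenth is therefore no ceiling on the lyase's contribution.

Nor can the lost nine-tenths be assigned to CBS. This dose also inhibits transaminases, disrupting the malate-aspartate shuttle and amino acid supply, which can stall proliferation while leaving cells viable.

Drop this scoring. Knock down each enzyme separately and together, confirm depletion and rescue, and repeat the imaging, with propargylglycine as a supporting lyase test. The enzymes share a pathway, so their contributions need not sum to 100%.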